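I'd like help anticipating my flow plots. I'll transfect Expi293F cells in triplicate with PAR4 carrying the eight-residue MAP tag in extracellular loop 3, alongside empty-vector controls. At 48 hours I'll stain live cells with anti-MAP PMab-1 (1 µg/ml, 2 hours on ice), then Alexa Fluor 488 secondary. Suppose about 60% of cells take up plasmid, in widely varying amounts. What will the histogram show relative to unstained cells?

Live cells on ice exclude antibody and barely internalise it, so the signal will report tag displayed at the surface. Extracellular loop 3 faces the right way, and two hours at 1 µg/ml should give ample labelling.

Could the insertion spoil folding and trap PAR4 inside? It would have to block export almost completely to erase the positive population. That seems unlikely for eight residues in an exposed loop that leaves the transmembrane helices intact. Expi293F cells also express so strongly that even a severalfold loss would mostly just move the positives leftward.

The shape will therefore mainly follow plasmid uptake. Expect a peak containing the roughly 40% of untransfected cells at or just above the unstained position, matching your stained empty-vector control. To its right will be a broad shoulder or second hump, spanning perhaps one to two decades of fluorescence. The weakest expressers will merge with the negatives, so a gate set on the empty-vector cells should score somewhat under 60% as positive.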